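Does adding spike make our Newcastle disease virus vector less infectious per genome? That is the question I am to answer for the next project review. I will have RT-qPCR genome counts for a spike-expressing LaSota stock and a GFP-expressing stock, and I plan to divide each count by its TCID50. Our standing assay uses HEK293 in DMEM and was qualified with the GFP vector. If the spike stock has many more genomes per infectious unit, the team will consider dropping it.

My denominator could manufacture that result. Spike-expressing LaSota gives a lower titer on HEK293 in DMEM than on Vero in VP-SFM, while the GFP vector gives similar day 7 titers on both. The bias therefore won't cancel between the stocks. It will inflate genomes per TCID50 for spike alone. Qualifying the assay with GFP tells me nothing about this, because an assay needs judging with the vaccine construct.

I'll titrate both stocks on adherent Vero, seeded at 15,000 cells per well in 100 µL VP-SFM with 4 mM GlutaMAX. A day later, I'll replace the medium with 100 µL of tenfold dilutions containing 1 µg/mL trypsin, leaving uninfected controls. I'll incubate at 37 °C in 5% CO2, score on days 4 and 7, and use Spearman–Kärber.

With a coefficient of variation near 35%, a small difference between ratios won't justify dropping anything. For the review, I'll divide each stock's genomes per mL by its day 7 Vero TCID50 per mL and compare those two ratios.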